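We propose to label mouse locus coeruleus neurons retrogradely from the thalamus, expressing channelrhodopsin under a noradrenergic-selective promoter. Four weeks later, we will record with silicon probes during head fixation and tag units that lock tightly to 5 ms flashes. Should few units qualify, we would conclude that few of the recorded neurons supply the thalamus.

Review. This inference treats everything below a detection limit as absent, which turns weak signals into low counts. Mammary progenitors are similarly undercounted when only visible organoids are scored, because some make tiny clones. Your equivalent is a weakly expressing neuron that charges too slowly for a flash, so the projection could look sparser than it is.

In rats, units excited only by 0.1–1 s pulses should count as tagged, since labelled cells appear to inhibit their neighbours. Reports conflict, however, and for mice this remains a suspicion. Add twenty 1 s pulses, 20 s apart, and provisionally tag consistent rate increases with matching waveforms. Confirm noradrenergic-only expression and collision-test some slow responders. Report the resulting count as a minimum, since labelling is incomplete.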